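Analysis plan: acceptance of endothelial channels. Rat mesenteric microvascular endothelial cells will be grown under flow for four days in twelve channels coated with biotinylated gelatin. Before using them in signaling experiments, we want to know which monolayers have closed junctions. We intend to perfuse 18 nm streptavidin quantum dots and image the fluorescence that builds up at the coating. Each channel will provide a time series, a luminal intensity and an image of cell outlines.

Acceptance will rest on FITC-avidin. In this preparation, resting monolayers give about four times the apparent permeability with dots that they give with the smaller avidin, so a dot threshold could discard sound channels.

Each tracer will be perfused separately at 0.09 µM in Ringer's solution with 1% albumin, once cell-free channels have confirmed linear fluorescence and spare binding capacity. We will image during brief tracer-free flushes every 2 minutes for 20 minutes and calculate:

P = (accumulation slope / luminal intensity) × (channel volume / wall area).

A spare channel will receive 10 nM platelet-activating factor to show what leak looks like, namely faster avidin accumulation along cell borders. Resting protein deposits should be barely visible. This procedure is workable, although it has not been shown to outperform others.

Dot values will be tabulated separately as apparent permeability, since it is unsettled whether dots cross the cells, stick to them or stay inside. A channel with slow avidin accumulation and no bright borders will be accepted even if its dot signal is high.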